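Anyone imaging a piglet's brain would assume that a skull window stays over the same spot. According to my reading, the growing skull moves relative to the brain, covering the outer labelled sites within months, so that working labels seem lost.

Dried plasma strips have a related catch. For reasons unexplained, the band nearest the red cells yields extra protein, so values depend on which piece is cut. Both methods mislead when successive measurements come from different parts.

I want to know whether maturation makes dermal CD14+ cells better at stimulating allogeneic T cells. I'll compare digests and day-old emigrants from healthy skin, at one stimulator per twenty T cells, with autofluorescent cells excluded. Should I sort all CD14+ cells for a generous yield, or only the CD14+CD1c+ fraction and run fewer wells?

Migration moves my window, and the emigrants are one band of the strip. If weak stimulators remain in the tissue, they dilute only the digest wells. Equal cell counts would then hide unequal numbers of dendritic cells, and I'd overstate what maturation adds.

I'll take the second option, because CD1c− macrophages can stay in the dermis while the CD1c+ dendritic subset leaves. I'll sort CD14+CD1c+ cells from both sources, dim ones included, after a pilot to see how many wells I can fill. As results elsewhere are inconsistent, I'll also digest the leftover dermis and confirm that it holds the CD1c− cells missing from the medium.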